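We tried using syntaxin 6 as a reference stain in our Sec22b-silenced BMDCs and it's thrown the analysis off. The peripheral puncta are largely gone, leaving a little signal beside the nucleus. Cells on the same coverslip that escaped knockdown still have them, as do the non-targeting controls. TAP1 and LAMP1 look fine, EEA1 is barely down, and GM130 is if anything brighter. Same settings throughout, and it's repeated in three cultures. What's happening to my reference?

You're probably losing the storage endosomes marked by syntaxin 6 and the aminopeptidase IRAP, so drop it as your reference. The unaffected neighbours argue against a staining fault.

1. Most likely, Sec22b knockdown depletes these endosomes, possibly by misrouting IRAP, leaving syntaxin 6 at the TGN. Brighter GM130 with near-normal EEA1 fits. Blot well-silenced cells: unchanged protein suggests dispersal, while less protein with normal mRNA suggests turnover.
2. The hairpin could be acting off target, especially if Stx6 mRNA falls. An independent hairpin or rescue with resistant Sec22b is the deciding test.

Co-stain IRAP and Sec22b to see whether they fall together per cell, and TGN38 and VAMP4 to check the TGN. Meanwhile, reanalyse your images using unnormalised, background-subtracted intensities against same-coverslip neighbours, with TAP1 as a provisional reference. Follow this up, since IRAP loss alone speeds phagosome maturation and impairs cross-presentation, and might explain part of a phenotype you'd attribute to ER delivery.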